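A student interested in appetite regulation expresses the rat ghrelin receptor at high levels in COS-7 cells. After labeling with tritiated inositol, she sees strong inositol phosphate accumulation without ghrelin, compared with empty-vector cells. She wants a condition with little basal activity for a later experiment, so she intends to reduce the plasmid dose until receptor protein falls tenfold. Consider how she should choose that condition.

Choose the dose by measuring signaling across a wide expression range.

**Why might a tenfold reduction be insufficient?** Small amounts of a highly active receptor may nearly saturate its pathway. About half the signal could persist, although that estimate is borrowed from US28 and needs checking for her receptor.

**What should she plot?** She should subtract the empty-vector background, divide by the corrected full-expression signal, and graph this against relative protein.

**Would a vanished band establish inactivity?** It would not, because receptor levels too low for a western blot can still drive considerable accumulation.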